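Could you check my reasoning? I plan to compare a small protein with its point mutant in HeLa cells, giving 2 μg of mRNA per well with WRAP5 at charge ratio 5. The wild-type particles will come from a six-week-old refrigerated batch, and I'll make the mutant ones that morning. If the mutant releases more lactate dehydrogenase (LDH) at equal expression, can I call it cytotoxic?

Your two preparations will have spent very different times as mixtures. A formulation can keep changing after it is made, so matching recipes doesn't guarantee matching reagents. Certain vaccine proteins lose their antibody binding over days in warm adjuvant. Nobody knows why, so I mention it only as a similar pattern.

In your design, the mutant travels in the younger particles, which are likely to be harsher, probably because more peptide is still free. You could get your result with a harmless mutation, and equal expression wouldn't expose the mistake.

Particle age is a formulation variable. At this dose, expect fresh WRAP5 particles to release a fifth or more of total LDH. Those refrigerated for 30–90 days tend to release very little and still express well, though the evidence is limited. Assemble both constructs on one day, store them together at 4 °C for a month, and transfect on the same plate. Include untreated and fully lysed wells, and blame the mutation only if the excess release persists.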